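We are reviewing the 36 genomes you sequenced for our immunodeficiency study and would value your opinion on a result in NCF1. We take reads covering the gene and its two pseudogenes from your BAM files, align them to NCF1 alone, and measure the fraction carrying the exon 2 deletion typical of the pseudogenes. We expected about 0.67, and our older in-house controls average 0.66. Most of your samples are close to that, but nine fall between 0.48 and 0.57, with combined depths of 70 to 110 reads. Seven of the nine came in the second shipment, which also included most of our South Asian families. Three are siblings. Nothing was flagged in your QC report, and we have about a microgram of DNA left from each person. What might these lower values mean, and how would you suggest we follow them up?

The likeliest explanation is a benign inherited variant in which one pseudogene copy carries the intact GTGT sequence. That leaves three of six copies with the deletion, giving 0.50, and is well described in healthy people. The siblings fit this, and ancestry could explain the clustering in shipment two. Your values point away from the usual p47phox-deficient chronic granulomatous disease, where carriers give about 0.83 and patients approach 1.0.

A lost pseudogene (0.60) or an extra NCF1 copy (0.57) is also possible, followed by bias in read extraction or library preparation. At 90 reads, the 95% sampling margin is about 0.10, so chance could explain one or two samples, but hardly nine. Routine genome QC would not flag any of this.

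I would follow up in this order.

1. Recount directly from the FASTQs, using short exact matches spanning each allele, counting each fragment once and treating your controls identically. This bypasses the original alignment, which decides which reads you extract even though you then realign them to NCF1. If the values return to 0.67, the cause was extraction or alignment, and you can keep the new method.
2. Estimate total copy number from depth across all three loci, without a mapping quality filter. If the BAM headers show different aligners, versions, options or references between shipments or controls, first remap all reads with one pipeline, unless a subset gives the same results both ways. Six copies supports a GTGT pseudogene or conversion, five a loss, and seven a gain.
3. Check inheritance in the families, and compare South Asian with other samples within shipment two. Public 1000 Genomes South Asian data offer an independent comparison. An effect following shipment regardless of ancestry suggests a technical cause.
4. Confirm the nine, plus a few normal samples from each shipment, by droplet digital PCR for both alleles against a two-copy reference. Budget 100 to 200 ng each. MLPA is a good alternative. Reserve long reads for unresolved cases, ideally from fresh DNA.

A GTGT pseudogene can mask a carrier, and this ratio misses other NCF1 mutations. Anyone with suggestive infections or colitis should therefore have a dihydrorhodamine test on fresh blood whatever their ratio, followed by p47phox staining if it is abnormal.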